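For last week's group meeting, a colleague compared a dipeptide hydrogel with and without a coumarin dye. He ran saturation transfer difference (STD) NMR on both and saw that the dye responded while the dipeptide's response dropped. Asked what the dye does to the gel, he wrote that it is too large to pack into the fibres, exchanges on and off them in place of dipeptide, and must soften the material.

Measure dissolved dipeptide and look for rigid dye before predicting softening. Fibres have no set number of sites, and a large, exchanging molecule can still co-assemble. Gelator STD may decline in stiffer, unchanged or softer gels.

At equal total dipeptide, use quantitative proton NMR to calculate solid fraction as 1 − visible/total concentration. Then examine the wet gel by carbon-13 cross-polarisation magic angle spinning. Broad dye peaks with more solid dipeptide make stiffening plausible, whereas more dissolved dipeptide suggests softening. Neither is proof, so confirm by rheology.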